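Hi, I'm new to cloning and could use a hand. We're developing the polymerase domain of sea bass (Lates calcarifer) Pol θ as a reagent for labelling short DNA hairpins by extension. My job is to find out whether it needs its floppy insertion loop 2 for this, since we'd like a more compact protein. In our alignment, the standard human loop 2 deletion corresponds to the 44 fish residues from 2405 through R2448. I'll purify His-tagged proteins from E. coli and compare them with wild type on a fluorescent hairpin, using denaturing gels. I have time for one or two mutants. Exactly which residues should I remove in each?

A deletion tells you about a loop only if it leaves the working parts around that loop intact. Copying the human boundaries is a sensible start, so imagine that you did this, obtained clean soluble protein and saw no extension. You would naturally conclude that the loop is needed. Let us consider what else could produce that gel.

The shortened chain might be unable to bridge the gap, but insertion loops usually leave and rejoin a protein at nearby points, and the human design gives some reassurance. The His tag is shared with wild type, so it is unlikely to explain a difference. The same goes for the hairpin and its dye, and a denaturing gel is well suited to showing added nucleotides.

The less secure assumption is that all 44 residues really belong to the floppy part. Alignments are least reliable around variable loops, and your last residue, R2448, is an arginine right where the chain should become ordered again. Loop 2 lies in the region that helps grip the primer, and Pol θ uses positively charged side chains to hold the DNA's negatively charged phosphates. That grip matters particularly when the paired stem is short. Removing R2448 could therefore weaken extension even if the rest of the loop is dispensable. I cannot tell from its position alone that it touches DNA, but keeping one residue costs essentially nothing in size, and two mutants differing only there make the result much easier to read.

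Make Δ2405–2447, which removes 43 residues and keeps R2448, as your main candidate, and Δ2405–2448 as its comparison. Join the flanks directly and assay both beside wild type. If either extends well, the loop is dispensable for your labelling. If only the first does, the boundary arginine matters. If both fail, the loop may be needed, though misfolding remains possible. I consider R2448 a real but unproven risk.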